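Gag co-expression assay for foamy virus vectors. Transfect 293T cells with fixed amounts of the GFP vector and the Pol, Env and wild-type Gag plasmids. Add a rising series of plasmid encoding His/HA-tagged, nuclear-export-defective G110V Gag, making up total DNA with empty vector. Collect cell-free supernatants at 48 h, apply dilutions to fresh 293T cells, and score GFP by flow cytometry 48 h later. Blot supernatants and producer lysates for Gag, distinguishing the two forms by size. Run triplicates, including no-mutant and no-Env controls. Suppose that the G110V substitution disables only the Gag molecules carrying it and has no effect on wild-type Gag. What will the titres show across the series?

The titre depends on wild-type Gag being made, assembling with vector RNA and Pol, budding with Env, and delivering GFP to a target cell. The input of each of those plasmids is fixed, so adding mutant lowers the wild-type proportion without necessarily lowering its amount.

At synthesis, the extra construct could compete for expression machinery, which empty vector doesn't fully mimic. Ordinary plasmid doses should cause only a modest loss, perhaps up to roughly twofold at the top of the series, and this would show as less wild-type Gag in the lysates. It is unlikely to imitate an order-of-magnitude inhibition. Small tags are also unlikely to cause that, although a parallel series of tagged wild-type Gag would check both effects.

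At assembly, Gag multimerizes, so the mutant could hold wild-type partners in the nucleus or spoil mixed capsids. That would be an effect on wild-type Gag, which the supposition excludes. Independently depleting vector RNA, Pol or Env would require the disabled protein to capture much of a limiting pool, and nothing given suggests that. Functional particles should therefore reach the supernatant in similar numbers, and any inactive ones will score no GFP.

Under the stated supposition, titres should stay approximately at the no-mutant level across the series, perhaps sagging slightly at the highest dose, with the no-Env control at background. Mutant Gag should rise in lysates while released wild-type Gag stays steady. A steep, dose-dependent fall despite unchanged wild-type expression would argue against the supposition and for dominant-negative interference.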